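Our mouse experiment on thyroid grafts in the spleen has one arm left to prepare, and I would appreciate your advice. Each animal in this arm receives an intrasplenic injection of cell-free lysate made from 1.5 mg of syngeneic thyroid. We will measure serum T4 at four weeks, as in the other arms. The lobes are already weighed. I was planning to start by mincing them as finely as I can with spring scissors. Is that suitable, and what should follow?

Most people would mince finely first, and here that is the right choice. Fine mincing causes trouble when thyroid must survive in the spleen. Living fragments near 0.2 mm tend to disappear, probably because cutting injures their follicles and capillaries, which is why grafts are kept near 0.7 mm and given through a 20G needle. This arm receives cell-free lysate, so no follicle needs to survive, and thorough cutting simply helps extraction.

Mince the lobes on ice, homogenize them in cold sterile buffer suitable for injection, and spin out the debris. Look at a drop of supernatant under the microscope to confirm that no intact cells remain. Give each mouse the extract from 1.5 mg of tissue, matching the carrier, volume and needle to your other arms so that the injury to the spleen is comparable. Then collect serum on the same schedule.

For the arms that receive living tissue, experience with fragment size is mixed between labs, so check their follicles in sections at four weeks. Your lysate preparation can go ahead as planned.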